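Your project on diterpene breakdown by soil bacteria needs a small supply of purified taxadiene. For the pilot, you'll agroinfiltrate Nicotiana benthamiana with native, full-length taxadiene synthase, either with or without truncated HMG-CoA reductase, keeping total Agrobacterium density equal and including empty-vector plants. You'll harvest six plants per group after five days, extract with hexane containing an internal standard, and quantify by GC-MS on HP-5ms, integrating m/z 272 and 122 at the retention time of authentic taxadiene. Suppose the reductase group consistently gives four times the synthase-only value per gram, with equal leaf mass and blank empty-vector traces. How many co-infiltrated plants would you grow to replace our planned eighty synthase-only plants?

The arithmetic gives us twenty plants, provided four times the signal means four times the taxadiene. So we first ask how the reductase would deliver that.

Truncated HMG-CoA reductase boosts the cytosolic mevalonate pathway, and it works well for sesquiterpenes and triterpenes because their synthases draw on that pool. Our native, full-length taxadiene synthase keeps its transit peptide and goes to the plastid, where GGPP comes mainly from the MEP pathway. Some precursor crosses between compartments, and some synthase might remain in the cytosol, so a real gain is possible. Still, fourfold is more than we would expect from this pairing.

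What else could raise the number? Leaf mass and total Agrobacterium density are matched, the internal standard covers extraction losses, and a consistent result across six plants argues against scatter. But the reductase itself changes what goes into the hexane, loading it with isoprenoids. Sterols and squalene elute too late to overlap directly, but other products or their inlet breakdown products might. Retention time and two ions are persuasive in a familiar background, yet m/z 272 is shared by diterpene hydrocarbons generally, and 122 is not unique to taxadiene. Our blank empty-vector traces cannot settle this, because those plants lack the reductase too. A reductase-dependent contaminant would appear only in the group that seems improved.

If that is happening, twenty plants could leave us with a quarter of the material we need. We can test it cheaply by infiltrating a few plants with reductase alone, balanced with empty vector, and by comparing full-scan spectra across the existing co-infiltration peak with authentic taxadiene.

The risk that the gain is partly something else is substantial enough that we keep eighty in the plan for now. If reductase alone is blank and the enlarged peak has a clean taxadiene spectrum, we can drop to about twenty.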